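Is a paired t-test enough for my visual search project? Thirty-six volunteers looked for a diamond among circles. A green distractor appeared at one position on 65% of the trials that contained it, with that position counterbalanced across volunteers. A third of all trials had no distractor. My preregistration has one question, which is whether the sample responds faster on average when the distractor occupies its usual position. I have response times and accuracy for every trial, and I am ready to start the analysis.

The usual approach is to subtract frequent-position from rare-position response time and call the difference learned suppression. Its flaw appears when that difference is used to rank people and is correlated with another ability. Someone strongly captured by distractors has more interference to remove, so the score mixes learning with distractibility. A handful of extreme people can also supply most of its apparent reliability. Such a project needs distractor-absent trials to adjust for capture, and reliability estimates with and without bivariate outliers.

Your only question, however, concerns the sample average. Differences in distractibility may change how much each volunteer benefits, but they cannot by themselves create an average advantage for a counterbalanced position. The group effect is robust even when individual rankings are unstable. Your paired test is right, and you can run it as follows.

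1. Apply your preregistered exclusions, and keep correct trials for the response time analysis.

2. For each volunteer, calculate one mean for trials with the distractor at the frequent position and another for trials with it at any rare position.

3. Subtract the frequent mean from the rare mean. Plot these differences to check for data errors or severe skew, as you would before any paired test.

4. Calculate their mean, M, and standard deviation, SD. With all 36 volunteers retained, the standard error is SD/6, and t = M/(SD/6) on 35 degrees of freedom.

5. Report both condition means, the test, and the 95% interval, M ± 2.03 × SD/6. The standardised effect size is M/SD.

6. Compare error rates in the same two conditions, to check that faster responses did not come at the cost of accuracy.

You can list the no-distractor mean as a descriptive baseline. If the interval lies above zero and accuracy is no worse, conclude that distractors interfered less, on average, at their usual position.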